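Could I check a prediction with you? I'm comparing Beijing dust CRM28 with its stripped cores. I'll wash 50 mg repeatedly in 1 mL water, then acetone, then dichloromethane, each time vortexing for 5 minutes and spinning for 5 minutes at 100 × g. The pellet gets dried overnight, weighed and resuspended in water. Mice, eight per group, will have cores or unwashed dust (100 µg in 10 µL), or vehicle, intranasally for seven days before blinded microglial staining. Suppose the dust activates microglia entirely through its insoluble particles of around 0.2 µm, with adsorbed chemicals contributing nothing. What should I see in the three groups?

If the insoluble particles do everything, you'd expect cores and unwashed dust to activate microglia about equally, with vehicle low. That assumes the 0.2 µm particles end up in your pellet, though, and 100 × g is a very gentle spin.

Taking a mineral density of around 2.5 g/mL, Stokes' law has them settling roughly 1 mm in five minutes in water, against a liquid depth of about 2 cm. Most free fine particles would leave with each supernatant. They settle faster in acetone, but the water washes come first. Some will survive stuck to larger grains, although drying will tend to cement those clumps. Weighing out 100 µg then just gives you a full dose of mostly coarse material.

You could retain them by spinning at roughly 20,000 × g for 30 minutes in solvent-compatible tubes, then sonicating and checking sizes against the original dust.

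As written, I'd expect activation with unwashed dust, little with vehicle, and cores much closer to vehicle, which would wrongly suggest that adsorbed chemicals were responsible.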